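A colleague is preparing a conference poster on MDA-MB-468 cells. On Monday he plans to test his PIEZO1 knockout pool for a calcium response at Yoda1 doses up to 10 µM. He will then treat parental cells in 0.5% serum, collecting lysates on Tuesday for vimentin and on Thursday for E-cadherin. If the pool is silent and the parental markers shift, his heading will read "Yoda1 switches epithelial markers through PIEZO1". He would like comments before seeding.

Seed the knockout for Tuesday's and Thursday's harvests as well. It should sit beside matched controls, with vehicle and Yoda1 dishes for both, at the dose intended for the poster. For each protein, he should compare the shift from vehicle across the two populations and attribute only the lost portion to the channel.

Monday's assay is a sound check of the acute response, but it cannot carry the heading. In these cells and this medium, a knockout pool can be silent throughout that dose range while vimentin still rises and E-cadherin still falls, though less than in unedited cells. Labs do not all find the same thing, and slow Yoda1 effects are often eliminated by PIEZO1 loss, so his own blots have to settle the wording.

If a shift persists, he should leave its cause open. Before suggesting off-target action, he could try validated null clones to see whether it occurs with no channel present.

I would approve the plan with the added dishes, and use "partly reversed by PIEZO1 knockout" as the heading if that is what they show.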